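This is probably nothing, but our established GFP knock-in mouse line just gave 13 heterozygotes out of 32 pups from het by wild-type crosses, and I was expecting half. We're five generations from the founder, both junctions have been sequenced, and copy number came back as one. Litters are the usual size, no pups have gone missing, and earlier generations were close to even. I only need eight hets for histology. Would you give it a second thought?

No, 13 of 32 is entirely consistent with a 50:50 ratio. You would expect 16, with a standard deviation of about 2.8, so you are only about one standard deviation short. A split at least that uneven, in either direction, turns up roughly 38% of the time by chance. With a validated single-copy allele, normal litters and even transmission in earlier generations, there is nothing here to investigate and no reason for extra crosses.

Take your eight for histology, balancing sex and age where they matter, and keep two or three of the other five as breeders. Process one or two wild-type littermates alongside them, since they give you the best measure of tissue autofluorescence in the GFP channel.

If you plan to image native GFP, fix in 4% paraformaldehyde for a few hours to overnight at 4°C, depending on tissue size, then cryoprotect in 30% sucrose and cut frozen sections. Paraffin processing largely destroys the fluorescence, so use an anti-GFP antibody if you go that route or if expression is low.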